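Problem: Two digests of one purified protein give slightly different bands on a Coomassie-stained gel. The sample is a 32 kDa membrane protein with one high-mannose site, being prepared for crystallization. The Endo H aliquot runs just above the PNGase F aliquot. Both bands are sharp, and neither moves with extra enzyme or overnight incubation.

Both reactions may be complete. Endo H leaves one GlcNAc behind, and dismissing its 0.2 kDa as invisible overlooks the effects of shape, charge and SDS binding on migration. PNGase F also turns asparagine into aspartate, which may contribute. Rerun the digests side by side with light, matched loads. A reproducible step indicates that this gel distinguishes the one-sugar form from the sugar-free form, so use the pair as standards for unknown batches. Not every protein will show the step. Confirm the composition by mass spectrometry if it matters.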